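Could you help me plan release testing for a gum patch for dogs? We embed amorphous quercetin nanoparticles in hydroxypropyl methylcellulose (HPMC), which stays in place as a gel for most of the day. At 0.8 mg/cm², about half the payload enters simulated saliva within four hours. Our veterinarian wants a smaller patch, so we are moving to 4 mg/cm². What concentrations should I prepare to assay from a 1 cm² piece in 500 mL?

Prepare for concentrations below those you see now. At high loading, amorphous particles may dissolve faster than drug can leave a lasting gel and precipitate inside it, so even the released mass can fall. That explanation is inferred from a different drug, so test it for quercetin.

1. Run both loadings together, and time their complete disintegration.
2. Calculate concentration as measured payload × area × fraction released ÷ volume. Allowing for only 3% release gives 4,000 × 1 × 0.03 ÷ 500 = 0.24 µg/mL. Include standards well below that, and barely dilute the first samples.
3. Plot both percentage and mg/cm², looking for an early plateau or a lower released mass.
4. If either appears, compare dose per volume with measured solubility to exclude saturated medium. Assay the spent patch and examine it by X-ray diffraction.
5. If the drug is trapped, switch to a faster-disintegrating matrix such as hydroxypropyl starch. Changing the plasticizer or adding a little of another polymer is unlikely to rescue it.
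6. Recheck adhesion, content uniformity and storage crystallinity in the replacement.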